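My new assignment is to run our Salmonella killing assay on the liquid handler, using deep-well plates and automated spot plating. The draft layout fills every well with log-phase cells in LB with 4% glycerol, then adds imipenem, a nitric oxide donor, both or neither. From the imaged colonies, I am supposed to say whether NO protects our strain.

More broth wells would only repeat one condition. In Salmonella, NO that barely protects in rich broth lets most cells survive in minimal glucose. That is known for one strain, and one of E. coli, so I should check for it in our plates.

Half my wells will hold cells grown and treated in E salts with 0.4% glucose. I'll use 750 µM spermine NONOate and 12.5 µg/ml imipenem, with 50 µM CCCP, alone and with drug, as the broth positive control. Within each medium, I'll compare 2.5-hour survival, relative to starting counts, with and without donor.

Why would medium matter? Probably, in part, killing needs the proton motive force, which broth-grown cells retain better under NO. Yet they still depolarize, so a voltage-sensitive dye can't replace counts. NO might instead arrest growth more completely in minimal medium. The responsible ingredient is unsettled, as is whether NO exposure is equal.

Either explanation leads to the same layout. I'll program both media and label each conclusion accordingly.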